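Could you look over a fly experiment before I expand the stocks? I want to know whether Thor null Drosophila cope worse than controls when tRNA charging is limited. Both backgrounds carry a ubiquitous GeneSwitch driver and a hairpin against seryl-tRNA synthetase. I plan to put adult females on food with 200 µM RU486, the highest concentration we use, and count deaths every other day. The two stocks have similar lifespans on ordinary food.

Calibrate the RU486 dose before committing to the full experiment. The synthetase is essential, and a protective pathway that buffers its partial loss probably cannot rescue severe loss. At your highest dose, both stocks could die equally fast even if Thor matters.

1. Pilot the control background on vehicle and a wide range of doses, such as 10, 50 and 200 µM. These are only starting guesses, because the response depends on the driver and hairpin.
2. Keep the food recipe, flies per vial, temperature and transfer schedule fixed. Start treatment at the same adult age so that developmental effects stay out of the comparison.
3. Choose a dose that shortens control lifespan clearly but modestly, aiming initially for about 15–20%. This choice matters most, since adding flies will not recover a difference that severe knockdown has erased. Repeat the pilot for any second hairpin.
4. Run both genotypes on vehicle, the chosen dose and a neighboring dose. Include driver-only flies of both genotypes on the same foods to reveal effects of RU486 itself.
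5. Measure the synthetase transcript by qRT-PCR. Knockdown should be similar in both backgrounds, or a difference in drug intake could pass for a difference in tolerance.
6. Compare the treated genotypes by log-rank test. Also compare their fractional losses, calculated as 1 − (mean lifespan on RU486 / mean lifespan on vehicle). A larger loss in Thor nulls at similar knockdown supports greater sensitivity.

If both stocks die early and together, lower the dose before concluding that Thor has no role. If neither responds, raise it.

The 15–20% target is borrowed from limited evidence in worms and may not be the best range for flies. Your second dose will help you check how the gap depends on the severity of the stress.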